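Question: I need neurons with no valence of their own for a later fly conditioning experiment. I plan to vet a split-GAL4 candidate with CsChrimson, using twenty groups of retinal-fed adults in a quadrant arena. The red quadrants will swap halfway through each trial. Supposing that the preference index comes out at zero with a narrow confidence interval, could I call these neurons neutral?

Best answer: Most people would worry about flies favouring one part of the arena, but your swap cancels that.

I'd look instead at your reference point, which represents no treatment whatever, although you want to isolate one ingredient of the treatment. Such a comparison charges that ingredient with everything its accompaniments do. Cytometrists meet this with mast cells, which bind antibodies regardless of their target. A tube lacking the antibody can't reveal the stickiness, whereas a matched irrelevant antibody can.

Your ingredient is activation, and it comes with red light, retinal and a particular genetic background. If those draw flies into the light while the neurons push them out, the two can cancel, and you would build your conditioning experiment on an aversive "neutral" stimulus.

Empty split-GAL4 flies carrying the effector can indeed be reproducibly attracted to red light. The evidence is narrow and the cause unknown, so measure your own baseline. Don't substitute empty conventional GAL4, which can lack the attraction. Cross a stock with both enhancerless hemidrivers to your CsChrimson stock, and interleave the progeny with your candidate, matching food, rearing and light. If they were to score +0.2, your zero would mean an effect of −0.2. Choose a margin of negligible effect beforehand, and call the neurons neutral only if the confidence interval for candidate minus control lies inside it.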